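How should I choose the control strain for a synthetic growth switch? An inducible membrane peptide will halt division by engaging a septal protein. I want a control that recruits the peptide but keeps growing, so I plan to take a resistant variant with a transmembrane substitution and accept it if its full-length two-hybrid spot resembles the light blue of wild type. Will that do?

You could end up with a control that never recruits the peptide. Resistant FtsW variants lose visible recruitment of overexpressed YneA through weaker binding, which the full-length assay somehow conceals and YneA's transmembrane segment reveals. In case your pair behaves similarly, image tagged peptide with a division marker in equally induced parent and candidates, and blot for intact, comparable fusion. Then try the two-hybrid with a stable fragment sufficient for localization, if one exists, including full-length and negative controls. Choose a variant that visibly brings the peptide to its septa while continuing to divide.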